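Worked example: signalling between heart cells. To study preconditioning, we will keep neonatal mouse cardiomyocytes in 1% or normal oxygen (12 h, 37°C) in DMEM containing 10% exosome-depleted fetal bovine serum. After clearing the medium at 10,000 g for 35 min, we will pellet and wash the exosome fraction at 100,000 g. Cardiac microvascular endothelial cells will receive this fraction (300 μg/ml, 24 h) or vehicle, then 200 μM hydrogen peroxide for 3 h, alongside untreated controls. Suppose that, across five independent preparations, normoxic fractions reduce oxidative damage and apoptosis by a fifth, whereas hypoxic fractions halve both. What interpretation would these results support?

Let's start with the donor cells and ask whether 12 hours at 1% oxygen preconditions them or simply kills them. If much of the culture died, we would be comparing debris with secreted vesicles. But neonatal cardiomyocytes have a large glycolytic capacity and tolerate hypoxia far better than adult cells, and ours still have glucose and serum. Extensive killing generally takes harsher conditions, such as near-anoxia, substrate withdrawal or longer exposure. Our 10,000 g spin also removes dead cells and most apoptotic bodies. Some small vesicles from dying cells could remain, but that minority would have to be remarkably protective to raise the effect from 20% to 50%. A viability reading at harvest would document this, and we should expect a stressed but largely living culture.

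Next we can ask whether we are just adding protein that soaks up peroxide, since 300 μg/ml is a substantial dose. The serum is depleted of exosomes, the pellets are washed, and both groups receive the same amount of material prepared in the same way. A general protein or serum effect could contribute to the one-fifth reduction with normoxic material, but it would be shared by both fractions and would not explain the extra 30 percentage points. That difference tracks what happened to the donor cells. Because ultracentrifugation collects some other material along with exosomes, we should keep calling the active preparation an exosome fraction.

So we can take the results as they stand. Cardiomyocytes release an exosome-enriched fraction that protects cardiac microvascular endothelial cells from peroxide injury, and hypoxic preconditioning makes it more protective at an equal dose, reducing damage and apoptosis by about half compared with a fifth. This supports a transferable preconditioning signal between these cell types in culture. Identifying the responsible cargo and testing its role in the intact heart would be our next questions.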